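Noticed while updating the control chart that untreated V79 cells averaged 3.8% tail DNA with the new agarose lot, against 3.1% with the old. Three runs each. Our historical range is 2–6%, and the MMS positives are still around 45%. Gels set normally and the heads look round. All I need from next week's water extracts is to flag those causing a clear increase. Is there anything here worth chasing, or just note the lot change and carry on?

Note the lot change and carry on. Both averages sit comfortably within your 2 to 6% historical range, and a difference of 0.7 percentage points over three runs each is the sort of variation you would expect between runs with a single lot. Even if it is real, it is too small to affect whether you can spot a clear increase. The MMS response is unchanged, and the gels and heads look normal, so I wouldn't spend a run comparing the lots.

Mark the date and lot number on the control chart and keep your existing limits. Use the new lot for all of next week's slides, and judge each extract against the vehicle control from the same run, using your usual criterion for a positive. Any small contribution from the agarose will then be shared by samples and controls. Those routine controls will also show you if the baseline ever moves outside your range, which would be the time to look again.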